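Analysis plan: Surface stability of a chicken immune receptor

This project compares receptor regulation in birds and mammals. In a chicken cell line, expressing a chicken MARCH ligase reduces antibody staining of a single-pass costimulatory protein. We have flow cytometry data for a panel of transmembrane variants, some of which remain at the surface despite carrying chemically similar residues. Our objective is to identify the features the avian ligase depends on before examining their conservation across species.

Any claim of a transmembrane requirement will rest on replacing the segment as a whole. Single variants confound the loss of a useful side chain with the arrival of a disruptive one, so a conservation analysis built on them could pursue a motif that does not exist.

1. We will convert the full hydrophobic segment to polyvaline without changing its length. Boundary anchors such as tryptophans, the juxtamembrane regions and the cytoplasmic lysines will stay native. Surface expression must be comparable to wild type, and failed assembly or export will be recorded as uninformative.

2. We will score susceptibility as 1 − (log P − log B)/(log M − log B). P is geometric mean staining with the ligase, M is that without it, and B is that of receptor-negative cells. Each run will include wild type and a resistant tail truncation.

3. The replacement will govern our conclusion. Preserved susceptibility will mean that the replaced side chains are dispensable and the resistant variants probably interfere. Lost susceptibility will support a requirement, particularly if a second ligase still works. Polyleucine will be used to examine native valines.

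4. In either case, we will mutate several residues beyond each membrane boundary, since a determinant may sit outside the bilayer.

5. We will assess helix positions using nonpolar and weakly polar substitutions. A recognition site should be impaired by nearly all of them, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue will suggest interference.

6. If the replacement is resistant, we will restore candidate residues to it, allowing that one residue may recover only a small part of the response.

Pending the replacement data, we will describe variants only as incompatible with downregulation. The approach has a narrow evidence base involving overexpressed ligases, so we assume neither outcome. These measurements cannot demonstrate contact or distinguish failed binding from failure to meet the ligase.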